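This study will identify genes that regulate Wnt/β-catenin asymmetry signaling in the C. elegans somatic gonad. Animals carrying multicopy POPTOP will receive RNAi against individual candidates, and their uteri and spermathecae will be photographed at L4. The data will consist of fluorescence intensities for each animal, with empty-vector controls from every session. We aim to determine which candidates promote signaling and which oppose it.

The conventional analysis would label brightening knockdowns as inhibitors and dimming knockdowns as activators. That rule would misclassify LIT-1, an activator whose loss raises this reporter two- to threefold in these tissues. Brightness here can accompany accumulation of nuclear POP-1, although the link is only correlative.

Because findings vary among laboratories, we will first verify that sys-1 RNAi dims our signal and that a temperature-sensitive lit-1 mutant, shifted for the final day, brightens it. Background-subtracted intensities will be divided by matched control means. Changes beyond control variation will be entered only as "raised" or "lowered."

Assigning a pathway role will require two further measurements. We will image GFP::POP-1 in the gonad itself, and we will count seam cells after maternal RNAi as an independent, though indirect, fate readout. Counts below the normal 16 per side suggest weaker signaling.

A bright hit with excess nuclear POP-1 and fewer seam cells will be reported as probably restraining POP-1 and possibly promoting signaling. Any hit lacking support from both localization and fate will remain unclassified, whatever its fold change.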